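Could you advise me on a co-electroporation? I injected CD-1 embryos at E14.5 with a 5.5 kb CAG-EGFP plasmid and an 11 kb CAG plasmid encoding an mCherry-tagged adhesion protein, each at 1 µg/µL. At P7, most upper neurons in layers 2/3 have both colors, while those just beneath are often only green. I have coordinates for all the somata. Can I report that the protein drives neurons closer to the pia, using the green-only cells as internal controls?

Hold that claim, because an inert 11 kb plasmid could produce the same picture. The tissue probably behaves like a gel. Your small plasmid reaches older cells farther from the ventricle, while the large one mostly enters surface progenitors whose later-born neurons migrate highest. Your proposed controls may simply be older. Dilution of the large plasmid would have left red cells deeper instead.

First, enlarge the EGFP plasmid to 11 kb and build an 11 kb mCherry-only control. Keep the stocks cold and compare supercoiling on an uncut gel. Inject each pair at 1.5 µg/µL per plasmid. Merely doubling your present red DNA would equalize molarity without equalizing mobility.

Next, test the inert red control with both the old and enlarged EGFP. Calculate depth differences between labels within each brain, treating pups as replicates, and swap fluorophores to check detection. I'd expect a few tens of micrometers with the mismatched pair and none with the matched pair, although the supporting evidence is limited.

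Finally, assess migration with matched plasmids, comparing effector and control littermates against a layer marker.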